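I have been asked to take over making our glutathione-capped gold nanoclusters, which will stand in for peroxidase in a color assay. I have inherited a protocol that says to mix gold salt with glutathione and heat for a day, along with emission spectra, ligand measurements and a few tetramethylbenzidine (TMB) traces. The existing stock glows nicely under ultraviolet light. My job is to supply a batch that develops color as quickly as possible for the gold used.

Above all, I need to bring the mixture to about pH 10 before it is heated. The inherited protocol leaves it near 2, which yields luminescent clusters with only around a thirtieth of the activity I could have. The glow tells me little about catalysis, and mass and ligand content would look much the same either way.

For 20 mL, I will put 2.00 mL of fresh 20 mM HAuCl₄ into 14.72 mL of water and quickly follow with 3.00 mL of 20 mM reduced glutathione. Next comes 280 µL of 1 M NaOH, which is seven equivalents per gold. I will check with the meter and adjust, then give it 24 hours at 70 °C and 500 rpm. I will leave out borohydride and ethanol, since both tend to cost activity.

Cleanup means three exchanges into phosphate-buffered saline on 10 kDa centrifugal filters, each for 15 minutes at 5,000 × g, followed by 0.22 µm filtration. Microscopy should show cores of around 1.7 nm.

Should I raise the assay pH too? No, that is a separate choice, and the color reaction slows at neutrality. I will run TMB with 1 M peroxide at about pH 3.

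The support for this recipe is narrow, so I want my own control, a small batch with no NaOH. I will match the gold concentrations, record absorbance at 652 nm, and compare the initial straight-line slopes after subtracting a blank without clusters. If a trace bends early, I will dilute and repeat. If the advantage is slight, I will revisit the synthesis pH and try a range of base doses.

I should not claim to know why this works. Gold oxidation state and ligand bonding are only candidate explanations. Nor can I assume that 10 is the optimum, or that it would suit another ligand.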